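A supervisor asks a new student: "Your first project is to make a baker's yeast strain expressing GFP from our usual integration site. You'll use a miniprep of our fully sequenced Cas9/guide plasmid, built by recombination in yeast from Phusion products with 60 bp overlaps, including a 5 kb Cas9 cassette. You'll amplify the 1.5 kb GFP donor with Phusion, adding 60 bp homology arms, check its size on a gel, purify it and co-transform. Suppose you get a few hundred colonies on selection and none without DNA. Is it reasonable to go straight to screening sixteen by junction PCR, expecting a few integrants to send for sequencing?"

We should first ask what those colonies establish. The empty no-DNA plate shows that selection works, but selection reports plasmid uptake. Enrichment for integrants comes from Cas9 cutting the unedited site, which kills or arrests most cells that fail to repair it with the donor. If cutting failed, we could have hundreds of healthy colonies and sixteen negative PCRs.

The obvious route to that outcome is an inactive plasmid. Amplifying 5 kb of Cas9 can introduce a mutation even with Phusion, and primer errors or faulty recombination can damage the junctions or guide. But the assembled plasmid has been fully sequenced, which disposes of those possibilities, and a routine miniprep is very unlikely to be dominated by a new mutant. Since this is our usual integration site, we also have little reason to suspect an inaccessible target or an unsuitable design.

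Next comes the donor. Arms of 60 bp are ample for repairing a Cas9 break in baker's yeast, and 1.5 kb is a routine insert whose size we have checked. Some molecules will carry polymerase or primer errors, but these will be scattered among independent integrants, and sequencing a few is already planned. Escape by error-prone end joining is inefficient in this yeast compared with homologous repair.

Is sixteen enough? Such edits commonly succeed in a large fraction of transformants. Even if we assume only 25%, we expect four positives, and the chance of finding none is 0.75 to the sixteenth power, about 1%. A separate cutting test would take longer than the screen and tell us less about these colonies.

The risk of coming up empty is small, so yes, we go straight to junction PCR on sixteen and send a few positives for sequencing.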